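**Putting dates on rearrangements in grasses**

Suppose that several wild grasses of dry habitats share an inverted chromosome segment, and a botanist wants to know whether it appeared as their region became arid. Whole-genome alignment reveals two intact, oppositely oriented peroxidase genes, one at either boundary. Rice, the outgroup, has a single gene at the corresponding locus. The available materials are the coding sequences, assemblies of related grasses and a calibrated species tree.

The customary calculation converts divergence between the boundary genes into an inversion age, but it really dates their duplication, which may be much earlier. The events coincide when staggered breaks are repaired. The same layout results when a gene duplicates in tandem after the outgroup splits off and an inversion later separates the pair. Although this takes two events, it happens too readily for parsimony to exclude it.

Start instead from the species tree. The inversion arose after its carriers split from the nearest noncarriers and before their own common ancestor, although ancestral polymorphism can make it older. Compare this interval with the climate record.

Next, align both boundaries with the uninverted locus. Shared intergenic DNA and gene fragments favor staggered breaks, whereas two whole genes suggest prior duplication. Build a gene tree, and look for adjacent copies in close uninverted relatives.

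Finally, calculate T = K/(2r) from corrected synonymous divergence K and a per-lineage neutral rate r for grasses. Adopt T only if both structure and interval support it. Otherwise it is an approximate ceiling, valid provided gene conversion has not continued since the inversion.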